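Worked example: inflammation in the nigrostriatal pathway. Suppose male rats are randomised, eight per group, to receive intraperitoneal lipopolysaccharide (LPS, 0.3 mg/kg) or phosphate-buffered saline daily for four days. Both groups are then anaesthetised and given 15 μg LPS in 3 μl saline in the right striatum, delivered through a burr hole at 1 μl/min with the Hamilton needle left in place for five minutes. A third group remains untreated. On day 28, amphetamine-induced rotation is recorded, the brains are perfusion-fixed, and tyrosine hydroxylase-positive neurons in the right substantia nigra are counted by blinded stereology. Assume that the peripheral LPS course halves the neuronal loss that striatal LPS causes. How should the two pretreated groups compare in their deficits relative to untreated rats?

Stereology counts neurons expressing detectable tyrosine hydroxylase, while amphetamine-induced rotation reflects unequal dopamine release between the striata. Anything else affecting those quantities could contribute to the deficits.

Surgery is one candidate, because untreated rats have no needle track or injected fluid. If LPS did nothing, both operated groups would show only that mechanical deficit. To obscure the expected difference, it would have to rival the LPS lesion. A slow 3 μl injection several millimetres from the nigra injures only a small share of striatal terminals, so nigral loss at four weeks should be slight. As a rough illustration, a shared 3% loss would turn deficits of 40% and 20% into 43% and 23%, leaving the comparison essentially intact.

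Inflammation can also suppress tyrosine hydroxylase in surviving neurons, making them appear lost. The 28-day interval reduces transient suppression, and under the stated assumption of real protection, this is unlikely to erase the difference. A Nissl count would separate survival from marker expression.

Rats pretreated with peripheral LPS should therefore show about half the nigral neuron deficit of those pretreated with buffered saline. For example, if the latter retain 60% of the untreated count, the former should retain about 80%. They should also make fewer net rightward turns, towards the injected side, while untreated rats show little net bias. Rotation need not fall by exactly half, because it depends nonlinearly on dopamine loss.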